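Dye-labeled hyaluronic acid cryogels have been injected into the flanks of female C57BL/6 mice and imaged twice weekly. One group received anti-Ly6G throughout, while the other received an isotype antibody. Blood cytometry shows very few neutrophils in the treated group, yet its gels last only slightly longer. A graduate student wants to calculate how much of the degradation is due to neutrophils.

Most people would take the fractional drop in degradation rate as the neutrophils' share. That assumes the antibody eliminates their activity at the gel.

Consider an illustrative saturating rate, v = Vqn/(K + qn), where n is local cell number, q is oxidant output per cell, V is the maximum rate and K is the half-saturating supply. Depletion replaces n with fn. If qfn still greatly exceeds K, the rate hardly changes, even if neutrophils do everything. Their share therefore cannot be calculated from these curves.

Estimate f as depleted divided by control explant counts, using intracellular Ly6G staining early and near the control half-life. Then push each factor toward zero. For q, compare gp91phox-deficient mice with matched females. For n, irradiate, transplant stem cells, and sample gels before and as baseline-normalized fluorescence falls. Hydrolyzing oxidized alginate should degrade regardless of irradiation.

A block without oxidase, together with resumption as neutrophils return, supports a key role for them. Saturation remains a plausible explanation only, and both interventions affect other cells. Specificity requires neutrophil-restricted deletion or neutrophil rescue.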